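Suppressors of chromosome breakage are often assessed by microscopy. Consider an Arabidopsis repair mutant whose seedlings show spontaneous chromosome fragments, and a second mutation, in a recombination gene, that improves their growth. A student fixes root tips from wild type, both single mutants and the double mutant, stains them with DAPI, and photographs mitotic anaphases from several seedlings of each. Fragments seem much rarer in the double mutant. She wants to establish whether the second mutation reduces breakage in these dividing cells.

The cells being scored are mitotic anaphases, in which sister chromatids have already separated. A piece lacking a centromere is therefore free to lag behind and be seen. Apparent suppression needs more caution in meiosis I, where sisters remain joined and a damaged univalent can look whole, probably through cohesion. There the verdict must wait for anaphase II. These root cells have already passed the equivalent point, so the ordinary count is appropriate.

Code the slides so that the scorer does not know the genotype. Examine every clear anaphase, recording the number of fragments and any bridges. For each seedling, divide the anaphases containing fragments by all anaphases examined. Then compare the double mutant with each single mutant and wild type, treating seedlings as the replicates. Report fragments per cell as well, so that differences in severity are retained.

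A consistent fall relative to the repair mutant supports the student's reading that the second mutation reduces breakage in dividing root cells. Whether fewer lesions arise or more are mended is a separate question.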